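Every responsive system has a threshold, and a stimulus chosen for a low threshold tells you little about a high one. Plate embryonic neurons on stripes of a guidance protein. At the customary dose, one population avoids the stripes and another spreads evenly. Yet coat with fivefold more, and that indifferent population accumulates on them.

Or drive fluid through an isolated lymph vessel. Modest pressure gradients usually inhibit contractions in short pieces but seldom in long, equally healthy ones, probably because the long pieces experience too little shear. In both examples, a capable system appears inert.

Let's take that into the animal room.

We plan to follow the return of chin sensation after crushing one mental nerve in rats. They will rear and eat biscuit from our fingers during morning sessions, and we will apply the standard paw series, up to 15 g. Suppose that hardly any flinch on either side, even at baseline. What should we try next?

Notice that we borrowed the stimulus. An input below threshold produces the same silence as a broken system. Our 15 g filament is the weakly coated stripe, and we risk discarding sound rats or calling a recovered nerve dead.

So extend the force first. Analogy won't tell you how far, but chin thresholds in these feeding rats are known to average 16–32 g. Keep the feeding, which exposes the chin, and add 26, 33 and 40 g filaments. Start at 8 g, stepping down after a flinch and up otherwise. Then track each side against three baselines and against shams. After constriction, the uninjured threshold can rise enough to mimic hypersensitivity opposite it, so check for that after a crush too.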